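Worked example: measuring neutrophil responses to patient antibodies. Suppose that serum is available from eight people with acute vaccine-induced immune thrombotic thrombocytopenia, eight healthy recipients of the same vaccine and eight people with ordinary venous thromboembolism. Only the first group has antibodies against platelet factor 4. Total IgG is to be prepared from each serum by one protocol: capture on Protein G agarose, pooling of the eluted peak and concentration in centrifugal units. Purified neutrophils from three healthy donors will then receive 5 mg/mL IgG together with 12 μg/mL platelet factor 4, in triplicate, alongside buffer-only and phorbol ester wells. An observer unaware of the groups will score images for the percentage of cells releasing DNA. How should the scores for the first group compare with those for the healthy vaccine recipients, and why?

Let's follow the IgG through its handling. Acid elution from Protein G can partly unfold it, and concentration against a membrane can aggregate it. Aggregates cross-link neutrophil Fcγ receptors without any antigen, so could we be manufacturing our stimulus? Some aggregation is plausible, but every serum gets the same treatment and dose. To erase the difference, it would have to drive the controls near maximal DNA release, which is unlikely with promptly neutralised IgG. To invent a difference, patient IgG would have to aggregate much more, and we have little reason to expect that of the bulk protein.

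The resin and concentrators can also contribute preservative, glycerol or endotoxin. Washing and buffer exchange should leave little, and any residue is shared across groups. Healthy IgG wells rising above buffer would reveal such background.

Then we have platelet factor 4, which binds neutrophil surface glycosaminoglycans. Every IgG group receives it, but only the first has antibodies that cluster it into immune complexes, which engage FcγRIIa and trigger extracellular trap formation.

We should therefore see a clearly higher percentage of DNA-releasing cells in the first group, because of those specific complexes. Healthy recipients should stay near buffer, as should the ordinary thromboembolism group, although the size of the gap will vary among neutrophil donors.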